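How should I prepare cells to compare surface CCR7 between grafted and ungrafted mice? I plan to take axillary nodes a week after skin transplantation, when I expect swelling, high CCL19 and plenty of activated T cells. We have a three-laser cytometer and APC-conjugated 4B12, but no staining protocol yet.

Best answer: Your antibody has one foothold, and your groups differ in what might already be standing on it. Hidden footholds make protein seem to vanish. Nerve terminals, for instance, can appear devoid of alpha-synuclein with one antibody but retain it with another, possibly because aggregation buries the first site. Your grafted mice could similarly show a false loss of receptor.

CCL19 can mask CCR7 from 4B12, although the evidence across labs is mixed. Check by preparing two cold aliquots per mouse. Give one a mock wash and the other ice-cold 0.2 M acetic acid with 0.5 M NaCl, testing 15–60 seconds for preserved viability and markers. Neutralise promptly, wash twice, then stain. Report both signals within matched subsets, and whether stripping narrows the group difference.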